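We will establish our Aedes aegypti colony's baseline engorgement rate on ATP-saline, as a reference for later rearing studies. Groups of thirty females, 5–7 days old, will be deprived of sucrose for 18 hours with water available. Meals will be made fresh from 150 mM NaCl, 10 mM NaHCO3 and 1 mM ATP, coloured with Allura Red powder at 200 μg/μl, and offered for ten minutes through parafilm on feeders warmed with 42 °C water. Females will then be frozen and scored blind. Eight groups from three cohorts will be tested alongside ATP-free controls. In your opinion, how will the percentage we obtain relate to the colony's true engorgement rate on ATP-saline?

I'll start with what the female actually tastes. She comes to the warmth, pierces the parafilm and samples the liquid, engorging when she detects ATP against a roughly plasma-like background of salt and bicarbonate. A trace of dye would hardly disturb that, but 200 μg/μl is 200 g/L. Allura Red is a disodium salt of about 496 g/mol, so I get roughly 0.4 M dye and 0.8 M extra sodium. Ideally that adds about 1,200 mOsm/L to a meal of about 320. Even allowing for dye aggregation, the meal is several times as concentrated as blood.

Could some dye get left behind? This is near its solubility in pure water, and the saline may leave some undissolved, but the liquid would still be nearly saturated. Fresh ATP should survive ten warm minutes, and a nonvolatile dye shouldn't stop females landing. I expect the loss to come at tasting, when many will probe and withdraw or take only a sip.

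After that, freezing preserves whatever was swallowed. Such intense colour could make a sip look like a meal if I scored redness alone, but that would count tasting as engorgement. The ATP-free controls won't reveal the problem, because they should feed poorly with or without dye, and all three cohorts will share the same bias.

I therefore expect your percentage to fall well below the colony's true engorgement rate on ATP-saline, possibly close to zero. I would check whether the recipe meant 200 μg/ml or referred to liquid food colouring, which is mostly solvent. Use roughly 0.2 μg/μl of powder, about 0.4 mM, and compare it with undyed ATP-saline, scoring both by abdominal distension, before adopting the result as your baseline.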